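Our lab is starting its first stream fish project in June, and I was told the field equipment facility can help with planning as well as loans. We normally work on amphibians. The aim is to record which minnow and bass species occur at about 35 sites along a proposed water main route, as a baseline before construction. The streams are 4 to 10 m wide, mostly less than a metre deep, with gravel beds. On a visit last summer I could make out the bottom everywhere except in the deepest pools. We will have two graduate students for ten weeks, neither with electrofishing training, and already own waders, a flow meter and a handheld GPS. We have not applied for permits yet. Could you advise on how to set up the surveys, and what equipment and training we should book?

I'd use snorkel surveys as the main method, with a small seine for confirming identifications. Clear, shallow gravel streams suit snorkelling, it usually detects bass and open-water minnows better than a small seine does, and your students can learn it quickly. Apply now for the state or provincial collecting permit, animal care approval and land access, as these can take months. Ask the agency about protected species and whether it requires a particular method for construction baselines.

Mark a reach of about 100 to 200 m at each crossing, including riffles, runs and pools, and extending downstream where sediment would travel. Add a few upstream reference reaches if you can. Survey each three times within two or three weeks, so you can estimate how often species are missed. At three sites a day, 105 visits take seven weeks, leaving one for training and two for weather and extras. Have one student snorkel slowly upstream while the other records and watches from the bank, keeping effort consistent. Measure underwater visibility each time, and do habitat and flow measurements afterwards to avoid clouding the water.

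Book two sets of masks, snorkels, 5 mm wetsuits, hoods and boots, plus wrist slates, an underwater camera, a thermometer, a tape and a throw line. Add a seine about 4 m long with 3 to 5 mm mesh, buckets, an aerator and a viewing box. Your usual amphibian disinfection routine should carry over between streams.

For training, book first aid, stream snorkelling safety and two or three field days with someone who knows the local fishes. Minnow identification will be the hardest part, so have that person check photographs or permitted vouchers throughout.

Try a few sites before committing, since seeing the bottom from the bank doesn't guarantee good visibility underwater. Keep snorkelling down to about 1 m of horizontal visibility, provided you can still identify the fish, because seine detection also falls as water clouds. Species differ, so seine after snorkelling at the trial sites to check for missed minnows, especially those that keep to the bottom or cover. Where visibility is consistently below 1 m, use both seining and minnow traps, or hire a qualified electrofishing crew, which is also the best choice if the regulator requires capture data.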